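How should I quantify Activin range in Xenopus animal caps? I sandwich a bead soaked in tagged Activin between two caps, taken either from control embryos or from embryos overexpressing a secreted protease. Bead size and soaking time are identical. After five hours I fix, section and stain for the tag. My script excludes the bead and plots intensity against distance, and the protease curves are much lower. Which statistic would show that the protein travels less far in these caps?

No statistic on those curves alone can show that, because your script discards the evidence about the source. Beads that start alike can end up different if one tissue speeds release or degrades the protein on them. Your protease caps might even have had more Activin around the bead early on, before the supply faded. I would proceed as follows.

1. Fix both groups side by side at several times, perhaps one, two and five hours. Include blank beads for each condition.

2. In every sample, measure a thin band just within the bead's perimeter. If those pixels are clipped, take an extra, shorter exposure with identical settings for all groups.

3. Measure the tissue separately in 10 µm rings to roughly 200 µm, as far as the caps allow. Subtract the appropriate blank values from bead and tissue, then scale everything to the mean first ring of the earliest controls.

4. Calculate each profile's area. Fit an exponential and a power law, log I = a + b log d, where I is intensity and d is distance from the edge in micrometres. Choose by the residuals.

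5. Before testing gradients, run a two-way ANOVA on bead signal with group and time as factors, and examine the confidence intervals. See whether the intercepts tell the same story, although they come from tissue and cannot replace the bead readings.

6. Let that result decide the comparison. Where beads match, area and slope differences reflect the tissue. Where they diverge, report depletion and use earlier, matched times. Dividing by final bead intensity is not a validated fix, since earlier release also built the gradient. If you have only a depleted endpoint, state that the two effects are inseparable.

7. Claim a steady state only if consecutive profiles agree within a group.

The evidence for this behaviour is narrow and concerns Fgf8 in mouse tissue, so use your time series to learn whether and when your beads fade.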